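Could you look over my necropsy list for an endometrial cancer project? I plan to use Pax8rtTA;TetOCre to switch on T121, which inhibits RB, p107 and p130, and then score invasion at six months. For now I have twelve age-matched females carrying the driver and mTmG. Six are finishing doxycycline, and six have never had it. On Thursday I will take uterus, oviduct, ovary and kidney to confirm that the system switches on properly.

Open the chest too, and take all twelve thymi. Your list follows Pax8 and the reproductive tract, but it must also include places where T121 would be dangerous. These mice recombine in thymic epithelium with no drug, even while the oviduct remains unlabeled. RB family inhibition then drives thymic growth that can kill months before your invasion endpoint.

1. Process the six untreated thymi first, because they distinguish spontaneous recombination from an off-target response to doxycycline.
2. Co-stain sections for EpCAM, and report the percentage of EpCAM-positive cells that express GFP.
3. Assess each organ on its own. Normal thymus size offers no reassurance, because GFP does not drive growth.
4. If the epithelium is green, follow a small T121 cohort, induced and uninduced, toward six months. Set humane breathing endpoints, and check thymic weight and histology against Cre-negative littermates.
5. If those thymi enlarge, shorten the experiment or validate a different uterine driver. Adjusting the dose will achieve nothing.

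The leak is sparsely documented, so Thursday's samples are your best guide to its size in your colony.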